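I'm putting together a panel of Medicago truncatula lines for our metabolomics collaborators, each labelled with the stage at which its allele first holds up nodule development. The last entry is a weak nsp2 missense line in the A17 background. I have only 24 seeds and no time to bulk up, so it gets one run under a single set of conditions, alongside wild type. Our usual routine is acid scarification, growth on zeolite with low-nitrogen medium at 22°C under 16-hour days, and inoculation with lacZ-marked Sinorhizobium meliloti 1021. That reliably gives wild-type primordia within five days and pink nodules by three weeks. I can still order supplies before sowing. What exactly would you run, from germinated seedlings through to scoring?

The label is meant to say where this allele first holds up nodulation, and 24 seeds allow one condition. A weak NSP2 protein should pass some Nod factor signal, so the point of arrest may depend on how favourable the rest of the experiment is.

Scarification already works in this laboratory, and nothing about nsp2 suggests unusual seed sensitivity. Zeolite with little nitrogen favours nodulation and avoids the ethylene accumulation of sealed plates. The temperature is mild enough that I see no reason to change it for a missense protein.

The bacterial partner matters more. Strain 1021 is an alfalfa symbiont adopted for its convenient genetics, and it is only a middling partner for A17. That hardly matters for telling wild type from a null. Pink wild-type nodules show that it suffices when signalling is intact, but a weak allele has little reserve. A mediocre partner could make development stall earlier, and the collaborators would attribute that stage to the allele. Sinorhizobium medicae WSM419 is better matched to A17 and can carry the same marker. Changing strain costs some comparability across the panel, but a misleading stage would cost more.

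I would order lacZ-marked WSM419 and use it throughout this run. I would plant all germinated mutants and equal numbers of A17 in low-nitrogen zeolite at 22°C under 16-hour days, then inoculate after five days with 1 mL per plant at an OD600 of 0.05. I would harvest a quarter at five days, a quarter at ten and the remainder at 28, recording nodule number and colour before X-gal staining. Each plant would be scored for microcolonies, infection threads, primordia and, in sections, nodule colonisation and zonation. The label would give the earliest clearly impaired stage and name the strain. My one precaution is to confirm nodulation and staining on spare A17 before sowing mutants. I am moderately confident in this choice, although strain dependence of this allele remains an expectation.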